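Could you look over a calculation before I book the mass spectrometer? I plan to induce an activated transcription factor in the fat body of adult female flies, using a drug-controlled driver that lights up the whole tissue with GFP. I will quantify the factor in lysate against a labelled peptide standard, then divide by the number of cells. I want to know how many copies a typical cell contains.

Your division gives a mean that may describe hardly any cell. In this tissue, a driver can express GFP everywhere while an activated factor, AOP, builds up strongly in only about one nucleus in four. Lysis erases such differences, however precise the spectrometer.

Reserve several induced and uninduced siblings and immunostain your factor. Find every nucleus with DAPI, measure each cell, and count the fraction exceeding the uninduced range. If the cells rise together, call your number typical. Otherwise, publish it as a tissue mean, with that fraction and the spread of intensities.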